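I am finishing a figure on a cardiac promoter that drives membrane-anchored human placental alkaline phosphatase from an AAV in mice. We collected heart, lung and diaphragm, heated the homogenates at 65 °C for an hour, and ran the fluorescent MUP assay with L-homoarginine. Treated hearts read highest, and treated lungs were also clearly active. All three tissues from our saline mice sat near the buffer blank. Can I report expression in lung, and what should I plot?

Yes, you can report it. Native activity that survives this heat and inhibitor treatment is a concern in mouse kidney, where even animals without vector can read high. Your signal is in lung, and your saline lungs read low, so that explanation does not fit.

Proceed with the usual analysis. Convert slopes using your enzyme standards, normalize to protein, and plot each tissue's treated-minus-saline difference with a confidence interval. Describe expression as strongest in heart but also present in lung with this capsid, dose and delivery route.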